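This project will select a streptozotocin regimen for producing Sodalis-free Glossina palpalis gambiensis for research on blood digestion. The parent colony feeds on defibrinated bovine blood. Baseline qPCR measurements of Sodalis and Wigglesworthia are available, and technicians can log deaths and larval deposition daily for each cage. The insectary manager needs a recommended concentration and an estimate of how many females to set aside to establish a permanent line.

The primary tolerability measure will be larvae deposited divided by surviving females, calculated separately for each cycle through at least the second and compared with untreated controls. Normal Wigglesworthia density will not qualify a dose. In G. morsitans morsitans, that symbiont is unaffected by 2.5–20 µg/ml, yet ovaries atrophy and reproduction ends after cycle one. Sustained feeding at 0.5 µg/ml spares fecundity and clears progeny.

Those values derive from a single horse-blood colony and may not transfer. Replicate cages will therefore receive 0, 0.3, 0.5 or 0.8 µg/ml in all meals from emergence. Any halt in deposition will prompt ovarian dissection and Wigglesworthia measurement.

All pupae will be retained by cycle. Offspring will count as cleared when single-copy Sodalis qPCR and microaerophilic culture are negative and untreated controls are positive. Other symbionts will be expressed per host genome against age-matched controls.

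We will recommend the lowest concentration achieving clearance with sustained output. The females required will equal the founders wanted divided by cleared adult offspring per starting female.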